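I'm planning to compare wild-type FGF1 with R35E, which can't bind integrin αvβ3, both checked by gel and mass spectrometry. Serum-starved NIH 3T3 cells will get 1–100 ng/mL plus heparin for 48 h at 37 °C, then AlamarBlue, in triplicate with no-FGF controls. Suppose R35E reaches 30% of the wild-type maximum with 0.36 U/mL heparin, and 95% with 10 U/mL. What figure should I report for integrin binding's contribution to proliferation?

Comparing a binding mutant with wild type works when both proteins stay folded and available throughout the assay. That is a reasonable assumption for a robust protein, but FGF1 is only marginally stable. It begins unfolding near body temperature and loses activity within hours in medium unless heparin protects it. A charge reversal that costs even a little stability, or weakens heparin binding, could greatly shorten its working life. Your gel and mass spectrum establish purity and identity, but say nothing about how much stays active over 48 hours.

The effect could easily be large enough. As a rough illustration, half-lives of 24 and 6 hours would leave 25% and 0.4% of the proteins at the end. Since proliferation needs sustained stimulation, that could depress the response even at your top dose. Your heparin levels are roughly 2 and 55 µg/mL, and near-complete rescue at the higher one is what you would expect if a fragile mutant needed more heparin for protection. R35E presumably still lacks integrin binding there, yet performs almost normally.

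Alternatively, abundant heparin might promote receptor assembly enough to bypass a real integrin requirement. These data can't exclude that, but instability explains the pattern simply, and the low-heparin deficit can't be assigned to integrin while it remains untested.

I wouldn't report a figure for integrin's contribution, and particularly not 70%. Report both relative responses with their heparin concentrations, and say that R35E supports essentially full proliferation at 10 U/mL, where the 5% gap is probably within assay noise. The low-heparin defect most likely reflects loss of active protein. To test that, preincubate both proteins in medium at 37 °C at each heparin level for 0–48 hours, then titrate the remaining activity in high heparin. Also compare melting temperatures and try R35E in a stabilised FGF1 background. A deficit that persists with matched stability and heparin binding would support an integrin role.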